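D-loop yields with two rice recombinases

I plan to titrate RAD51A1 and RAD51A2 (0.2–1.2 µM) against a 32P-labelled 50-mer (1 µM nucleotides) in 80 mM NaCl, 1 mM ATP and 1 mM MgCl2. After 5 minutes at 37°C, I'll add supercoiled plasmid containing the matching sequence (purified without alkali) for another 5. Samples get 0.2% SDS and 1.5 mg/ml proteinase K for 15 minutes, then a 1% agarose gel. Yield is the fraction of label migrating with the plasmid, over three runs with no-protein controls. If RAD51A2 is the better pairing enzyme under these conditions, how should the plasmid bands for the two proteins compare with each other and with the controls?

The recombinase coats the 50-mer and pairs it with its complement in the supercoiled plasmid, forming a D-loop that carries label to the plasmid position. Could protein simply stick the oligonucleotide to the plasmid regardless of sequence? Such a link would have to survive SDS, 15 minutes with 1.5 mg/ml proteinase K and electrophoresis. That treatment destroys protein bridges, and short chance matches are too unstable to hold afterwards, whereas a full-length D-loop is stabilised by negative supercoiling. Avoiding alkali also minimises denatured plasmid that could anneal the oligonucleotide unaided. The band is therefore a fair measure of homologous pairing.

At one monomer per three nucleotides, coating requires roughly 0.33 µM protein, so yields should rise over the lower part of the titration and may then level off or decline.

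RAD51A2 should give the stronger plasmid band and the higher fraction of label at matched concentrations, most clearly near its optimum. RAD51A1 should give a weaker or barely detectable band, and the no-protein controls should show little or none, with essentially all their label running as free oligonucleotide.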